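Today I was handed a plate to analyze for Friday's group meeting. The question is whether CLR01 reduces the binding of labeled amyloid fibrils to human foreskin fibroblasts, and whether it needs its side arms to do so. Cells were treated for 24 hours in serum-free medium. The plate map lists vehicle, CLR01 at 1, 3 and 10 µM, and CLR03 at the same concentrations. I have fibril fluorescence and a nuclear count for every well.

A quick plot of CLR01 against vehicle alone would credit any decrease to the binding arms without testing that claim. I need the CLR03 comparison, so I should consider whether it is sound.

It becomes misleading when the control itself injures the cells, lowering their signal and hiding a specific effect. For these fibroblasts, after a day without serum, that concern starts above about 16.7 µM CLR03, although CLR01 is tolerated to 50 µM. Doses up there could force me to use vehicle as the only reference.

This plate stops at 10 µM. The cell type, medium and timing are the ones to which that guidance applies, so every pair lies within the expected tolerated range. The ordinary matched analysis is right.

I will express fluorescence as a fraction of vehicle and compare CLR01 with CLR03 at each of the three concentrations. Since the limit is approximate, I will glance at the nuclear counts as I always do. A decrease with CLR01, while CLR03 stays near vehicle, will support a requirement for the arms.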